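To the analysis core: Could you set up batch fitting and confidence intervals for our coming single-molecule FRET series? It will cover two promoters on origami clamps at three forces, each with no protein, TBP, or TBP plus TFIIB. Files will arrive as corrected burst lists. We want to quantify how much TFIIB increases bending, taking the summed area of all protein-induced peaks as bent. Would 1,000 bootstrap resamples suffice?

Reply: One thing in your sample list bears on those intervals: the substrate is never observed off its support. In that kind of design, a response of the substrate cannot be told from something that occurs only when the additions meet the support. Resampling measures scatter, and will put tight limits around either.

With TBP and its partners, origami samples can acquire density at roughly E = 0.4–0.5 that linear DNA doesn't show. Its origin is unresolved. Your sum would include it, raising a low TBP-only fraction more than a high fraction with TFIIB, and so understating any stabilisation.

A thousand resamples is reasonable once the peaks are assigned. For that, please send both labelled promoters as free duplexes in all three protein conditions, and cut-spring origami too, with matching buffer, concentrations and burst selection. If the middle density is lacking in the duplexes and holds steady across promoters, forces and protein mixtures on origami, we'll enter it as a nuisance Gaussian. We'll fix its area from the best-separated normalised histograms, and use only bent and unbent areas in the fraction. If it fails either test, we'll leave it free and flag it for investigation. Any fixed-area result will come with residuals and reruns at higher and lower areas, so you can see whether the TFIIB effect survives.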